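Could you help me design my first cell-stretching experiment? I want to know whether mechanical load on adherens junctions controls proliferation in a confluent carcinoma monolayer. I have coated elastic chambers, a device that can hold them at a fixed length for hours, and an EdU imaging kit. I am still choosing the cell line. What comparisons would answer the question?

Build the experiment around four groups: static and stretched with vehicle, and static and stretched with a focal adhesion kinase (FAK) inhibitor. In confluent A431 cells on collagen, sustained stretch alone gives no clear proliferation change, but it causes a junction-dependent fall when FAK is inhibited. Stretch also activates FAK, whose growth signal probably hides the fall. Not every lab gets the same result, so use these groups to check your own line and coating.

For starting conditions, give 10 µM PF-573228 two hours ahead and keep it present, in the static inhibitor chambers too. Hold 20% uniaxial stretch for eight hours, with 10 µM EdU during the last two. Verify that stretch increases FAK Tyr925 phosphorylation and that the drug stops the increase.

Express each stretched EdU fraction relative to its own static control. A lower value with inhibitor fits masking, provided that the sheets stay attached and static labeling is well above zero. Confirm it by blocking FAK another way. Then compare α-catenin and control knockdowns, static and stretched, keeping FAK inhibited in all four.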